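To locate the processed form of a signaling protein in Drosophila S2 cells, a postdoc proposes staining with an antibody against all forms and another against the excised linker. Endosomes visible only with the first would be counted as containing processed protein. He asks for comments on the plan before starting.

That count could mislead. In human MDA-MB-231 cells, a total-TRAP antiserum stains vesicles missed by a precursor-loop antiserum even with no cleaved TRAP detectable by blot. The same behavior is unproven in fly cells, so his first step is to test for it.

He should apply each antibody, at matched settings, to his samples and to cells whose reducing blot shows precursor alone. Bright, concordant control staining permits a provisional assignment. If that control is unavailable or also shows the extra endosomes, he should count them as total-antibody-positive without specifying a form.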